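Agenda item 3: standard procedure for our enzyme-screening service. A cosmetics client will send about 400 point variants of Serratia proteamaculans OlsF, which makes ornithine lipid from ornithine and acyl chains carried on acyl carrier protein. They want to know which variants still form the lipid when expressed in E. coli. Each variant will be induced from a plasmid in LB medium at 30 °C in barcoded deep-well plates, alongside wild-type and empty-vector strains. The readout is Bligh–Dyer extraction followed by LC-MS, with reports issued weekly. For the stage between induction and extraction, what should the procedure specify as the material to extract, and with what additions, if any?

What matters is whether an active variant would have its substrates, and where its product would end up. OlsF carries out both acylation steps, so it needs no partner enzyme from Serratia. Growing E. coli supplies acyl carrier protein loaded with both 3-hydroxy and ordinary acyl chains. Extracting intact cells uses that supply directly, whereas a lysate assay would require costly donors to answer a different question.

Ornithine deserves a closer look, since arginine in LB represses the pathway that makes it. Repression is not elimination, however, and the cells also have the contents of a rich medium to draw on. LC-MS needs very little product for a yes-or-no call, and the wild-type wells would expose an inadequate supply. I see no good case for supplementing. Nor is phosphate starvation needed, because it governs native production of these lipids through gene regulation, which an inducible plasmid bypasses.

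The product has two long chains and should remain in the cell membranes. A little may leave in vesicles, but hardly enough to turn an active variant into a negative. Including the broth would mostly add salts and peptides that interfere with ionisation. Ornithine lipid is zwitterionic and should enter the chloroform phase under ordinary Bligh–Dyer conditions, so acidification is unnecessary.

Could the signal be false or decay before measurement? E. coli does not normally make this lipid, and the empty-vector wells cover coincident peaks. Its amide and ester bonds should survive routine harvesting and frozen storage within a weekly cycle. Some variants will fail through poor folding or expression, but those are legitimate negatives when the client asks which ones form the lipid in E. coli.

Specify the whole-cell pellet, harvested by centrifugation at a fixed time after induction, with the spent medium discarded. Take it into the standard Bligh–Dyer extraction with no added ornithine, acyl donors or other supplements. I am confident that this ordinary procedure, with the controls already planned, will answer the client's question.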